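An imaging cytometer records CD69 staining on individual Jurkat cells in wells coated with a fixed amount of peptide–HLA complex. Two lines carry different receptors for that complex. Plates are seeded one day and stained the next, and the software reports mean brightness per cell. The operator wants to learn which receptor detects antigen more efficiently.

Brightness reflects accumulated CD69. As a simple model, write the signal above background as S = M(1 − exp(−kt)), with ceiling M, induction rate k and time t. Early on, S ≈ Mkt, so brightness tracks signalling. Later, S approaches M regardless of k. Next-day images can therefore hide even a tenfold sensitivity gap.

It follows that you should stain and compare both lines at about 4 hours. That time is only provisionally established, so image plates at 2, 4, 6 and 20 hours, choosing a point where the brighter line exceeds background but is still rising.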